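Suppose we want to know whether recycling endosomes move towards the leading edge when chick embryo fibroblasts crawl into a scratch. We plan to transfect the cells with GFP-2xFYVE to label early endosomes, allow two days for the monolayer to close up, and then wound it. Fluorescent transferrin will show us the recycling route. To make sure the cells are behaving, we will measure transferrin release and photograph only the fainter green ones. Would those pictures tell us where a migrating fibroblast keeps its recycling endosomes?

They might, but neither precaution would establish it. Consider what this marker does in mouse Balb 3T3 fibroblasts. After about two days of expression, the central recycling compartment is gone. Rab11a lies in peripheral puncta, and transferrin gathers in enlarged endosomes that carry the probe. The p40phox PX domain does the same, and both need to bind PI3P to have this effect.

Now look at our safeguards. Those mouse cells release transferrin normally, so they would pass the first. The dimmer ones also lose their central transferrin receptor, so the second would not rescue us. If chick cells respond similarly, and they may or may not, we could credit migration with a rearrangement that our marker produced.

Since our question is about position, our control must show position. Prepare cells with the probe, cells with GFP alone, and cells with the double C215S probe, which cannot bind PI3P. Use the DNA dose and the two days intended for the real experiment, and begin with unwounded cultures. Load labelled transferrin for 45 minutes, fix, stain Rab11a and collect confocal stacks.

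Then take a few dozen expressing cells, faint ones included, and ask two things of each. Does Rab11a form a central cluster? Does transferrin? Focus all the way through, since the cluster can lie under the nucleus as well as next to it. Score the two control transfections and the untransfected neighbours by the same rule.

If the probe cells lack the cluster more often, reduce the dose or the expression time and image again. You may find no setting that spares it, in which case you wound probe-free monolayers and identify early endosomes with an antibody to endogenous EEA1 after fixation.

So we score the clusters first, and take GFP-2xFYVE into the scratch assay only under conditions where it matches the controls.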